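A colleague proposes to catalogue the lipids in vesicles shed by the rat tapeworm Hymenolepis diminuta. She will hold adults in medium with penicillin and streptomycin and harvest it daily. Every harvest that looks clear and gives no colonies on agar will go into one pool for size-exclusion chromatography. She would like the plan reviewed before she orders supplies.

Clear medium and blank plates are the customary evidence of sterility, but they miss mycoplasma, which elute with vesicles. Endotoxin testing misses them too.

She should assay each day's harvest specifically for mycoplasma, withholding positives and confirming them by PCR. After a confirmed positive, she should try washing and culturing fresh worms with ciprofloxacin, penicillin, streptomycin and amphotericin B, then retest. Ciprofloxacin is needed in adult Ascaris suum cultures, though that is only briefly reported and remains unproven for tapeworms. For now, she should keep her medium and pool only harvests that pass both plating and the added assay.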